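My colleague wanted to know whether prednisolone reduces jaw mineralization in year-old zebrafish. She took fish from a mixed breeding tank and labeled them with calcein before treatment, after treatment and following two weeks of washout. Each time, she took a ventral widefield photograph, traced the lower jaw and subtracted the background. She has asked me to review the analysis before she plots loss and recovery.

The tracing needs to be redone, because it includes breeding tubercles, whose dead keratin caps also stain with calcein. Shed caps take their fluorescence with them within a day, and staining returns after 7–14 days, so skin renewal alone could imitate both drug damage and recovery. Background subtraction leaves this untouched. She should align each fish's photographs, mark everywhere a tubercle appears on any date, and widen those marks to cover the halo. Excluding that same area throughout, she can remeasure bone and background, then check any remaining effect histologically.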